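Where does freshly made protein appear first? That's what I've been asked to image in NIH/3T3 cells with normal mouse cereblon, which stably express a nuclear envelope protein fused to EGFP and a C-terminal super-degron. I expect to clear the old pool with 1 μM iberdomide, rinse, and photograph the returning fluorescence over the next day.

I need the new protein to persist. Degron-tagged EGFP itself reappears 3 h after rinsing out 0.1 or 1 μM, then fades at 6 h, which I could misread as relocation. With 10 nM, clearing is nearly as fast and about 70% comes back and stays.

My fusion is untested, so I'll compare 6 h of vehicle, 10 nM and 1 μM, rinse identically, and measure it and a reference separately at 0, 3, 6 and 24 h. If 10 nM clears enough and is alone in holding its recovery, I'll image at that dose.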